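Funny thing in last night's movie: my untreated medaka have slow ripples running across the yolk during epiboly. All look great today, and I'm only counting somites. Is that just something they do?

Yes, that's normal. Medaka embryos have rhythmic contractile waves that travel across the yolk surface, starting around epiboly and continuing into later development. They come from the thin cell layer covering the yolk, and time-lapse makes them look much more dramatic than they do down the eyepieces. Since yours look healthy today, carry on with the somite counts.

The only nuisance is that the waves can rock the embryo out of position. If that blurs a boundary, take a short burst of frames at each time point and count from the sharpest, or seat the eggs in snug agarose grooves. There's no need to add anything to stop them.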